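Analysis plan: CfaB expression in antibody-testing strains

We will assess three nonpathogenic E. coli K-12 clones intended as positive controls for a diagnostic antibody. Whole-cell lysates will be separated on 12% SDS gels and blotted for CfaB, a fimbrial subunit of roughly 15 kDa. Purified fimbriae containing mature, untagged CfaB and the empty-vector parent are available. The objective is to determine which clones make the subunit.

The positional reference will be purified fimbriae mixed into parent lysate before sample buffer is added. CfaB can migrate more slowly in lysate than in purified fimbriae, so scoring against fimbriae alone could fail correctly expressing clones.

From the first gel onward, adjacent lanes will contain fimbriae alone, the reference mixture, test lysate and unspiked parent. Growth conditions and cell equivalents will be matched, and the reference band will approximate the test band in intensity.

A clone will pass when its band aligns with the reference mixture and the unspiked parent lacks that band. Scorers will be told that both bands may lie somewhat above pure CfaB. Because the shift's size is poorly established and the evidence comes from one laboratory, we will measure the gap between pure and spiked lanes and fix tolerances from our own repeats.

Borderline lysates will themselves be spiked. One intensified band will support a lysate effect, while a persistent doublet will prompt investigation of processing or degradation. Any claim of surface display will additionally require antibody agglutination or immunogold microscopy.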